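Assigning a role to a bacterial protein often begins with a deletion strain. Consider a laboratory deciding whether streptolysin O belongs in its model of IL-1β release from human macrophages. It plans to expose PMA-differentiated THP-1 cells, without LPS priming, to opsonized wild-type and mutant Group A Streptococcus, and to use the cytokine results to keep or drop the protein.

The verdict can depend on how the bacteria are prepared. These macrophages internalize substantially more of at least one streptolysin O mutant than of wild type. Without serum, that mutant elicits less IL-1β. With serum, its uptake climbs and the two responses converge.

A sound design therefore crosses strain with opsonization. In each of the four groups, measure IL-1β and plate washed, antibiotic-treated cells soon after infection and again at collection. Agreement in load and survival permits a comparison at comparable load.

Disagreement calls for an intervention, because ingestion does not always drive secretion. LPS-primed mouse macrophages release just as much IL-1β when uptake of unopsonized Group A Streptococcus is prevented. Either vary the inocula to match intracellular loads, or treat all groups with cytochalasin D or vehicle and confirm the block. A drop under blockade supports a role for uptake without revealing activity per bacterium.

With unequal loads and neither test, even an unopsonized deficit leaves the protein's contribution unresolved. The laboratory should retain streptolysin O as a candidate and run the four groups before revising its model.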